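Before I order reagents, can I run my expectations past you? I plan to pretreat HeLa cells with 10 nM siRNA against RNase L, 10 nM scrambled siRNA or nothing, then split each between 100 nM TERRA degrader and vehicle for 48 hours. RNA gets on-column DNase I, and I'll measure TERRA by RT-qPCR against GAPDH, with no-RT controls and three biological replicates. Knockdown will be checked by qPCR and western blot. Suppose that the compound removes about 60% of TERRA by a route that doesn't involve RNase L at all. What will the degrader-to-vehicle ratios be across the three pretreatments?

The first thing I'd consider is whether transfection itself distorts the comparison. An siRNA or its delivery lipid can shift transcript levels, including TERRA or GAPDH. However, each degrader sample is divided by a vehicle sample with the same pretreatment, so a baseline shift cancels. If transfection raised TERRA from 100 to 130 units, removing 60% would leave 52, and the ratio would still be 0.4. To mislead you, the siRNA would have to change the compound's uptake or mechanism, and do so substantially more with the RNase L sequence than with the scrambled one. At 10 nM that is unlikely, and your untreated arm will reveal any general effect of transfection.

The other concern is leftover genomic DNA, since TERRA shares its sequence with telomeric and subtelomeric DNA and on-column digestion can be incomplete. That background would pull all the ratios towards 1. If it made up a third of the vehicle signal, you would read 0.6 instead of 0.4. Your no-RT controls measure this directly, though, and if they come up at least five cycles later than the samples, DNA contributes roughly 3% or less and hardly moves the result.

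You should therefore see degrader-to-vehicle ratios of about 0.4 in all three pretreatments, corresponding to a normalised shift of about 1.3 cycles. RNase L knockdown will give no rescue, whereas a compound that needed the enzyme would move towards 1 in that arm alone. With the western confirming strong depletion through the treatment period, the matching ratios will correctly point to an RNase L-independent route.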